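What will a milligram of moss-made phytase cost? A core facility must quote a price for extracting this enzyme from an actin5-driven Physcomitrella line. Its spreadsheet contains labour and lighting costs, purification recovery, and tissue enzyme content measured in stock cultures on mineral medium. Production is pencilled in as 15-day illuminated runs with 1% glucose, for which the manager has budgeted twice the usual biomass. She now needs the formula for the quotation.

A run costing K yields a fresh weight M, containing P milligrams of enzyme per gram, of which a fraction R survives purification. Thus cost per milligram is K / (P × M × R).

The spreadsheet holds P constant and doubles M, apparently halving the cost. However, P depends on the medium. Two weeks in 1% glucose can cut actin5-driven product by around ninety percent or more while leaving M much the same. The true cost could then be ten or more times the sugar-free cost. Sucrose at 1% is no remedy, since its losses can simply appear after the first week.

Base the quotation on sugar-free Knop medium, and measure P and M together on the actual harvest day in at least three cultures. To seek a lower price, run matching cultures with 10 µM 1-naphthaleneacetic acid. This auxin shares sugar's ability to induce caulonema, yet tends to raise P. It can also lower M, so enter both measured values.

The size of the sugar penalty is uncertain for other lines and proteins. Quote for glucose only if it beats sugar-free controls over all 15 days.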